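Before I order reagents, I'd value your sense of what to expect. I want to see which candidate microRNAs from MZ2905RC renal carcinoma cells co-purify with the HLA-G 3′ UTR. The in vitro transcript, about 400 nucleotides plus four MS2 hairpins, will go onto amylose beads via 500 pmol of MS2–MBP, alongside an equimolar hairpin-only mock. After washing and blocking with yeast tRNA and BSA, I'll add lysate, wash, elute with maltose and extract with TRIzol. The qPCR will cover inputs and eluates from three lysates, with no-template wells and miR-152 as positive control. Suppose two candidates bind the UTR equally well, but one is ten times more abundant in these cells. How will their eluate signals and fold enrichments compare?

Bait loaded at picomole levels should greatly exceed any individual microRNA in the lysate. The candidates will therefore hardly compete for sites, and equal binding should recover about the same fraction of each. Background on the mock should also scale roughly with abundance, so abundance cancels when the UTR eluate is divided by the mock eluate.

That cancellation could be imperfect because the equimolar mock matches the beads, protein and hairpins but lacks 400 nucleotides of potentially sticky RNA. If all background scaled with RNA length, the excess would be roughly three- to fivefold. It should be smaller in practice, because beads and protein contribute shared background, tRNA and BSA reduce sticking, and mature microRNAs are mostly held in Argonaute, which favours seed-matched sites. This could blur weak enrichments, but it is unlikely to explain strong ones or to separate these two candidates. An abundant microRNA with no predicted site, measured in the same eluates, would show its size.

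Cancellation would also fail if the mock signals fell below the quantifiable range. Dividing both eluates by the same assay background, or by an assigned Ct of 40, would carry the tenfold abundance difference into the enrichment. The planned inputs and no-template wells make this recognisable. In that event, enrichment should be reported as a lower bound and the candidates compared by percentage of input recovered.

The abundant candidate should thus give about ten times the eluate signal, or roughly 3.3 cycles earlier with comparably efficient assays, while the two should show similar fold enrichment over a measurable mock and similar recovery relative to input. Raw eluate signal reflects abundance as well as binding, so candidates should be ranked on the normalised values, with miR-152 as the benchmark.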